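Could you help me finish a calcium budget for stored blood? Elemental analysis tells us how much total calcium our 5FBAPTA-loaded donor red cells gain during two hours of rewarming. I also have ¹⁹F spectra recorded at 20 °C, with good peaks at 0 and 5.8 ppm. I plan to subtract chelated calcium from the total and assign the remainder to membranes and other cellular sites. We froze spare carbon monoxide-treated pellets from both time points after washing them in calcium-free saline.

Taking chelated calcium from those two peaks would make your remainder too large. Roughly a third of it may sit in a protein–chelator–calcium complex that is effectively invisible at 20 °C, and your subtraction would credit that calcium to the cells' own binding sites.

Your washed pellets let you fix this.

1. Thaw them to lyse the cells, and acquire relaxed spectra with the lysates held at 37 °C.
2. Fit the broad resonance around 7.3 ppm (P) together with the free (F) and ordinary bound (B) peaks. Keep it out of the regions used to define the baseline.
3. Determine chelator per liter of cells, C, by adding a measured amount of its potassium salt.
4. Calculate chelated calcium at each time as C(B + P)/(F + B + P).
5. Subtract its two-hour increase from the elemental increase, carrying through both uncertainties.

Evidence for the complex is indirect and its proportion is uncertain, so rerun one lysate at 20 °C to see how much disappears in your material. Interpret only the remainder that survives this accounting.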